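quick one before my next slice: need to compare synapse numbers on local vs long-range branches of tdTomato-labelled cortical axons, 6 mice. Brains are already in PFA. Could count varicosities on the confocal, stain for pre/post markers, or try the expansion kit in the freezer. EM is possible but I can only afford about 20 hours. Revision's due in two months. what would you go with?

I'd stain for pre- and postsynaptic markers and count on the confocal. That is manageable for six mice in two months, and more convincing than varicosities alone, which could inflate your long-range count. On superficial pyramidal axons in cat visual cortex, nearly all boutons in terminal clusters form synapses, but only about half the swellings on the straight segments linking them do. The rest hold mitochondria without vesicles. Mouse axons may differ, so let the markers tell you. Move the brains into PBS with azide today if they've had their overnight fix, because extra time in PFA masks synaptic epitopes.

Cut at 40 µm and stain for bassoon and Homer1, assuming these are excitatory axons, adding anti-RFP if thin branches are faint. Start around 1:500 with 0.3% Triton for 48 to 72 hours at 4°C. Pilot on spare sections this week. If puncta are weak, try citrate retrieval at 80°C for 20 to 30 minutes, after which you'll need the anti-RFP.

Image with a 1.4 NA oil objective at roughly 70 nm pixels and 0.2 µm steps, staying within evenly stained depths. Count sites with bassoon inside the axon and Homer1 directly apposed, including those outside swellings, per 100 µm of 3D length. Aim for about 1 to 2 mm per branch type per mouse across ten or more segments, score blind and compare as six pairs. Tally straight connecting stretches separately from terminal arbors. Rotating the Homer1 channel by 90 degrees gives you a useful estimate of chance apposition. Record varicosities as you go, so you have a fallback if the staining disappoints, but report those as varicosity counts only.

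Expansion becomes worthwhile if the pilot shows puncta too crowded to assign to your axon, but I'd cap troubleshooting at two weeks. Twenty hours of EM won't support the full comparison, and PFA alone gives mediocre ultrastructure. Spend it only if the reviewer explicitly asked for EM, to confirm synapses on a few boutons of each branch type.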